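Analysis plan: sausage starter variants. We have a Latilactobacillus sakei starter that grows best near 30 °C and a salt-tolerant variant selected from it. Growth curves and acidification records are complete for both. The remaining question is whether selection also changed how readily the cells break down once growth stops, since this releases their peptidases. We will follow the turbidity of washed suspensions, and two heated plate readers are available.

**Primary comparison.** We will compare the strains in detergent-free buffer at 37 °C. Triton X-100 speeds lysis but permeabilizes membranes, so it could erase a membrane-dependent difference. Plain buffer at 30 °C may give too little lysis to expose one. Warming encourages lysis without detergent.

**Design.** Three independent cultures per strain will be harvested near OD600 0.6, washed, and resuspended to about 0.7 in 50 mM potassium phosphate, pH 7.0. Each will be divided among four conditions: 30 and 37 °C, each with and without 0.05% Triton. Each temperature gets its own plate, read every 15 minutes. The experiment will be repeated on another day.

**Analysis.** Percentage lysis is 100 × (1 − ODt/OD0), using blank-corrected readings. Strain gaps will be judged against between-culture variation within each condition. Where both strains barely lyse, we will extend the run and, failing that, call the condition uninformative. Agreement in Triton will not overrule a reproducible gap without it.

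**Limits.** This design rests on one lactococcal strain family, so a pilot will check that warming increases lysis in our species. Behavior in sausage needs separate testing.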